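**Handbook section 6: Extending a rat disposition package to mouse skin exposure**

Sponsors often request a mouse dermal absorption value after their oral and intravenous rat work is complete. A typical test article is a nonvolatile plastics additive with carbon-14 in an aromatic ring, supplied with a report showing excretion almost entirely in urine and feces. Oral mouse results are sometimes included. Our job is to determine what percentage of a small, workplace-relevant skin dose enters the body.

1. **Collect expired air, including at the lowest dose.** Mice may produce labelled CO₂ where rats barely do, and oral mouse results can understate dermal losses. Something like a quarter of uptake could go uncounted. Support for that figure is limited, so never use it as a correction.
2. **Guard the site and house singly in sealed, flow-through glass metabolism chambers.** This prevents ingestion and contains the breath.
3. **Fit two isopropanol traps, then two 1 N NaOH traps, on ice.** The first pair retains organics and the second retains CO₂.
4. **Renew at 4, 8, 12 and 24 hours, then daily.** Count bottles separately to reveal breakthrough, and shorten intervals if it appears.
5. **Sum CO₂, exhaled volatiles, urine, cage rinse, feces, gut contents, tissues and carcass.** All represent absorbed material. Record washed site skin separately, since it is only potentially absorbable.
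6. **Weigh missing label against absorbed label.** Unabsorbed dose can keep recovery within 90–110% despite an important loss.
7. **Retire traps only after a full-length, matching pilot shows negligible exhalation.** Species, route, dose and duration may each matter.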